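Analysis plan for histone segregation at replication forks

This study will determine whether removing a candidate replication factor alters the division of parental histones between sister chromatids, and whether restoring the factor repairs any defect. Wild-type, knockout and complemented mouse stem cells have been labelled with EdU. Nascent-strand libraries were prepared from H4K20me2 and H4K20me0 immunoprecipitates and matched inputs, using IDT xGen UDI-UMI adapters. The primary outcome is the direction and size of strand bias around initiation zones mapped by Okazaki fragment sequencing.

**Orientation.** We will fix the sign convention before examining the knockout. F and R will denote signal from fragments with read 1 on the forward and reverse genomic strands. The customary SCAR-seq score, (F − R)/(F + R), assumes that read 1 reproduces the nascent strand. Our adapters are reported to give the complementary strand, which places nascent forward fragments in R. Left uncorrected, this would silently turn a leading-strand phenotype into a lagging-strand one. We will therefore use **(R − F)/(R + F)** and audit the code to ensure that the reversal occurs exactly once.

**Processing.** All samples will pass through five steps.

1. Each strand will be binned at 1 kb and scaled to counts per million.
2. Bins will be smoothed over 30 neighbours in each direction.
3. Matched stranded input will be subtracted, with a floor of zero.
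4. Bins below 0.3 counts per million on both strands will be excluded.
5. Corrected scores will be averaged around initiation zones, where a negative left flank and a positive right flank will define leading-strand bias.

**Acceptance criterion.** Support for the inversion consists of a methods note that cites the manufacturer, so an MCM2-2A control will share our adapters and pipeline. Its H4K20me2 must show a strong leading-strand preference. A mirrored profile will halt interpretation until the sign is resolved. Reproducibility, wild-type symmetry and opposing old and new histone profiles will not count as validation, because a global flip preserves them all. We will repeat the control after any change in adapters, the read counted or the strand sequenced.

**Interpretation of rescue.** Reduced asymmetry in complemented cells could mean either repaired recycling or loss of histones from the favoured strand. We will claim rescue only if spike-in-normalised ChOR-seq of parental marks on nascent chromatin supports it.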